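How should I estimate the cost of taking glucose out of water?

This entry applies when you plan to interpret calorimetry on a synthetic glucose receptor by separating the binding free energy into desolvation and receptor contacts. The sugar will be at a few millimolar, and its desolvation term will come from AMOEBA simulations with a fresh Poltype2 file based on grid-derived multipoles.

A fresh Poltype2 file normally has its hydroxyl oxygen quadrupoles multiplied by 0.7, and glucose has five such oxygens. Desolvation then costs about 4–5 kcal/mol less than the commonly adopted 25.5 kcal/mol. Any contact term obtained by subtraction inherits that difference.

1. Compare the file's quadrupoles with the values before scaling to find the factor.
2. Prepare 0.7 and 1.0 copies with no other changes.
3. Compute β-glucose's hydration free energy for each, and reverse the sign to obtain the desolvation cost.
4. Record the reference you assume. The true cost is not settled, and an estimate near 18 kcal/mol would support the scaled file.

Full quadrupoles exaggerate the slowing of glucose in concentrated solutions, so consult experimental diffusion data before taking either file above 0.5 mol/kg. At your concentration, both diffuse realistically.

Keep the original if it already costs about 25 kcal/mol, or if the unscaled copy exceeds the reference by several. If the costs are near 20.5 and 26, interpret your calorimetry with the unscaled copy.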